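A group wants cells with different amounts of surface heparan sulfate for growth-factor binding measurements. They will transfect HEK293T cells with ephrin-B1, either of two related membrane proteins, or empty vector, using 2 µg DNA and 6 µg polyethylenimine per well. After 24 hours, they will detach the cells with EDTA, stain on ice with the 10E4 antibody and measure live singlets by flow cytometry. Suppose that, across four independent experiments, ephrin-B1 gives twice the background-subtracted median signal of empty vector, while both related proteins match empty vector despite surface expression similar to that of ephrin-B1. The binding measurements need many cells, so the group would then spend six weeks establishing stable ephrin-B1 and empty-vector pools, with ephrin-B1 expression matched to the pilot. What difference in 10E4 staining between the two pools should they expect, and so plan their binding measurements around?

A twofold difference across four independent experiments is unlikely to be chance. EDTA detachment spares proteoglycans from proteolysis, staining on ice limits internalization, and gating on live singlets removes sticky dead cells and aggregates. The two related proteins also argue against a general consequence of overexpressing a membrane protein. Ephrin-B1 appears to be doing something specific under the pilot conditions.

Those conditions include recent exposure to polyethylenimine in every well. Its positively charged complexes enter cells largely by binding heparan sulfate proteoglycans and being internalized with them, and polymer remaining outside can occupy the chains that 10E4 recognizes. At 24 hours, the empty-vector cells may therefore stain well below untouched HEK293T cells. No untreated sample is described that would show where the normal level lies.

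The doubling consequently has two readings. Ephrin-B1 may raise surface heparan sulfate above normal, or it may preserve heparan sulfate that the reagent would otherwise remove, for example by holding proteoglycans at the membrane. If transfection halved the signal and ephrin-B1 prevented that loss, the result would be exactly the one supposed. The related proteins cannot distinguish these readings, because they could simply lack the protective activity.

Stable pools will be weeks past any such exposure. A true increase in production should persist, but protection would have little left to act against, and the empty-vector pool would have recovered its full staining. Matching ephrin-B1 expression would not bring the difference back. The group could then spend six weeks making two populations with nearly equal heparan sulfate, leaving the binding measurements without their intended variable.

The sounder planning expectation is little or no difference between the pools. Confidence in that is only moderate, since ephrin-B1 might also slow normal turnover. Before making them, the group should repeat the short pilot with untreated cells alongside and with a parallel delivery by electroporation, committing the six weeks only if ephrin-B1 lifts staining above the untreated level without polyethylenimine.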